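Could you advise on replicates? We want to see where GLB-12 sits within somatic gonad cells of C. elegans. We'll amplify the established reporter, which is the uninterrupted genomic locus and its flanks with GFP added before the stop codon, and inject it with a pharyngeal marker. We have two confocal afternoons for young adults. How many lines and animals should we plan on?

The numbers depend on whether the transgene will be expressed in those cells, and a construct can lose its pattern when regulatory DNA inside the gene is left out. With glb-12, a coding sequence placed between the flanks fails in the somatic gonad unless native introns are supplied, probably because they hold enhancers. Your product contains the whole locus, however, so every intron is already in place.

Inject as planned. Three independent lines and at least ten animals from each make a reasonable start. Image every line on both afternoons, and mount spare worms, since mosaic arrays will leave some cells unlabelled.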